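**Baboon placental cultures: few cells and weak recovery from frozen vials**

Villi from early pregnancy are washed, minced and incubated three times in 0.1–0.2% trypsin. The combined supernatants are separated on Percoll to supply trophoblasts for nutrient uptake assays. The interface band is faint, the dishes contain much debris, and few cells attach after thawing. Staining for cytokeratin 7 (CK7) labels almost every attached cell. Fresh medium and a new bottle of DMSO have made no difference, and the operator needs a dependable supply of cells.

**Likely cause.** Digestion may be ending before the useful cells come free. With early rhesus villi, mild trypsin tends to give debris and poorly adherent CK7/vimentin double-positive cells first. Abundant trophoblasts that tolerate freezing follow from roughly the fourth round. Fear of stroma encourages an early stop, yet late fractions can be over nine-tenths pure after Percoll and plating. CK7 alone cannot distinguish the good fractions from the poor ones.

**Remedy.** Extend the next preparation to eight rounds, keeping each in its own tube.

1. Working at 37 °C, give the villi 10 minutes in 0.1% trypsin, followed by 10 minutes in 0.2%, without shaking.
2. Carry out six further digestions of 30 minutes each in 0.2% trypsin, with shaking.
3. At every change, allow the fragments to sink, remove the liquid and supplement it with serum to 10%. Note the cumulative digestion time.
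4. Pellet and resuspend each fraction, and pass it through gauze and nylon mesh.
5. Centrifuge on a 30%/65% Percoll step gradient for 20 minutes. Wash and count the interface cells.
6. Seed some on collagen, and freeze some in 10% DMSO for a test thaw.
7. After 24 hours, label CK7, vimentin and nuclei in the same well. Score 100–200 cells per field, taking purity as 100 × (CK7-positive cells − double-positive cells) / total nuclei.
8. Build the stock from fractions that combine at least 90% purity with good yield, attachment and recovery. In future, stop where yield drops or vimentin-only cells actually increase.

**Limits.** This guidance rests on one laboratory's experience with rhesus tissue, so the baboon cutoff must come from your own fractions. Minutes 50–200 are a starting estimate, and stronger trypsin may bring the window forward. If you omit the gradient, still collect late fractions, but measure their purity afresh.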